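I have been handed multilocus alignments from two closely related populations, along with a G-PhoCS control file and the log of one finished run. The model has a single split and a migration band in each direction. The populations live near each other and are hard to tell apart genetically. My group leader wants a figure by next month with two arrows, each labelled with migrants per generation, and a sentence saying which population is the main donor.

Before drawing arrows, I need to know what range I am in. I will undo any print scaling in the log and calculate Nm(A to B) = M(A to B) × θ(B)/4, where M is the mutation-scaled migration rate and θ belongs to the recipient.

Given how alike these populations are, one value may well exceed 1. If so, I can trust neither arrow yet, even a thin one. Near panmixia, the sequences probably say little about which way lineages travelled, and a chain can settle on one of several competing histories. It could have smooth traces and narrow intervals while the next chain names the opposite donor. Either direction can be inflated, and I have no correction factor to apply.

So I need at least three chains with distinct seeds, each converted on its own and compared for size and direction. If they conflict, I will keep them apart, because an average would conceal the conflict.

Naming a donor also takes simulations. I will generate sequences with our population sizes, divergence time and sampling, under one-way and symmetric migration at Nm of 0.01, 0.1, 1, 2 and 10. Each dataset gets replicate runs with our real settings. Does the true direction come back? Does symmetric migration come out lopsided? The boundary at 1 is approximate and thinly tested, so these fits will show where it lies for us.

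My table will include every run. If one number is wanted, I can give the highest Nm, marked as a maximum because it errs upward. I will also look for outside support, such as FST near zero or a site-frequency-spectrum model.

If both rates are below about 1 and reproducible, I will draw the arrows with credible intervals. If either is higher, then unless replicates and simulations both justify more, my caption will say that gene flow is high enough to limit neutral differentiation and that we leave its precise size and direction open.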